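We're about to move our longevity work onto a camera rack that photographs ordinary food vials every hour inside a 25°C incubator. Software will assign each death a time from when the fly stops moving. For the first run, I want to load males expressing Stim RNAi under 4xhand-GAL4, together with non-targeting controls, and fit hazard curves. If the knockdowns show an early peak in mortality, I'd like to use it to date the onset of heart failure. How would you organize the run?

Each time stamp from your rack marks a fly that has stopped moving, whatever killed it, so the hazard curve sums all causes of death. With 4xhand-GAL4, Stim knockdown leaves many adults with blistered or torn wings, and carrying those wings causes much of the early death in males. The flies may die by getting stuck. Your animals will still live in ordinary vials at 25°C, so hourly pictures would time those deaths precisely without making them cardiac. An early peak in winged flies cannot date heart failure.

Organize the run as follows.

1. Cross both 4xhand-GAL4 and tinC-GAL4 to the Stim RNAi and the non-targeting RNAi, giving four groups. Knockdown with tinC-GAL4 spares the wings and costs far less lifespan, even though it impairs contractility more.

2. On the day of eclosion, remove the wings from every male in all four groups. This step changes the answer most. Include controls and knockdowns whose wings look fine, so that genotype is never confounded with handling.

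3. Load up to ten males per vial and 20–30 per group, mixing the groups across rack positions. Repeat with independent crosses until you have three survival curves per group.

4. Transfer survivors to fresh food every three days, and record the dead as you do so.

5. Compare each knockdown only with clipped controls carrying the same driver, for both median lifespan and hazard. Expect the 4xhand-GAL4 deficit to be roughly 12 days, less than half of what winged flies would give.

6. Read the two drivers side by side. The deficit left after clipping is real, but clipping does not identify the tissue behind it, and a cardiac attribution needs support from tinC-GAL4.

Book rack space for all four clipped groups, fit your hazard curves to those, and base any statement about heart-related mortality on the excess that appears with both drivers.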